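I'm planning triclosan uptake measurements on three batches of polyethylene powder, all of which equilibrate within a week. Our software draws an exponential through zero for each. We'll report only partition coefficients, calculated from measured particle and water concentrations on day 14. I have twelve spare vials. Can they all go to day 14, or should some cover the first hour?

Your software prescribes a curve shape, and a wrong prescription corrupts whatever is estimated from it. Similarly, fitting with the spectra of separate proteins undercounts a radical whose absorbance falls when they bind. In plastics, fast initial diffusion can make a fit through zero exaggerate the rate constant severalfold.

That may well happen to your curves, but it can only damage a result that uses the fit. Yours comes directly from concentrations at equilibrium, which don't depend on the route taken.

Put all twelve vials at day 14, four per batch. Divide particle concentration by water concentration for each vial, and report each batch's mean and interval.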